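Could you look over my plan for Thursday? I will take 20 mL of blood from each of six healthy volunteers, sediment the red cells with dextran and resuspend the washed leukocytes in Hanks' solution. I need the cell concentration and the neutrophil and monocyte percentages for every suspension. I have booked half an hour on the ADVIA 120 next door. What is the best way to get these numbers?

Keep the booking for total leukocyte counts, and add a cytospin of each suspension. Dextran isolation, however gentle, weakens the peroxidase signal of human neutrophils, so the ADVIA 120 calls some of them monocytes. The total is unaffected, but both percentages you want will be wrong. Reading slides avoids peroxidase altogether, though its use here rests on bench experience rather than a measured comparison. Give each slide a Pappenheim stain, classify several hundred cells, or more for precise monocyte figures, and take your percentages from that tally.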